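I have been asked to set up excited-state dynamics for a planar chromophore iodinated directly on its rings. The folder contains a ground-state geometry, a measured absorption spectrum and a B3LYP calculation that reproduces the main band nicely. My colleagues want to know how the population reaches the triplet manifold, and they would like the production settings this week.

What actually connects the two spin manifolds here? The bright singlet and its neighboring triplets are probably all ππ*, coupled by a few cm⁻¹. Their strong partners come from iodine's in-plane lone pairs, perhaps 2 eV above S1. Those nπ* states involve charge transfer, and B3LYP can drop them by more than 1 eV. With mixing proportional to (coupling/gap)², I could overestimate it about fourfold and see nothing wrong in the spectrum.

First, I will run ADC(2) at the supplied geometry for about ten singlets and ten triplets. I must keep adding roots until I see nπ* states from every iodine and the lowest πσ* and nσ* excitations into C–I antibonding orbitals.

Second, I will repeat this with several functionals, including M06-2X and BHLYP for their roughly 50% exact exchange. All get the same triple-zeta basis and iodine pseudopotential, with Tamm–Dancoff if the trajectories use it.

Third, I will pair states by their orbitals and list energy, order, spin–orbit coupling and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude from occupied orbital i to virtual orbital a. Below 0.3 suggests charge transfer. I expect nearly degenerate nπ* singlet–triplet pairs at 0.15–0.2 and ππ* states at 0.45–0.75.

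Fourth comes the decision that matters most. Any functional that sinks the nπ* or σ* states is out. I will rank the survivors on ordering and energies in both manifolds. I can accept S1 being 0.4 eV or more too high and simulate absorption separately with B3LYP.

Fifth, I will count enough states from my table to put the strong partners into the dynamics.

Finally, I will check energies and couplings toward the excited-state minimum, against ADC(2) if affordable, and along out-of-plane bends, which raise ππ* couplings.

The support for this approach is narrow, and close agreement with ADC(2) is unlikely. Before claiming that crossing times depend on the functional, I would have to run a second one.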